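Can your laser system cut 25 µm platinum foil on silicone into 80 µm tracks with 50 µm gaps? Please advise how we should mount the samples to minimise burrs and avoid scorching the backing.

I'm an AI and have no laser system, but 80 µm tracks with 50 µm gaps in 25 µm platinum are realistic for a micromachining shop. Ask for a picosecond or femtosecond laser, preferably green or UV, with a 10 to 20 µm spot. Nanosecond systems can work for cheaper prototypes, but leave more burrs and heat damage.

For mounting, use a flat glass or alumina carrier with a release layer, such as smoothly applied polyimide tape. Spin on roughly 100 to 200 µm of silicone, partly cure it, then roll on flattened, degreased foil and finish curing under light, even pressure. If your samples are already laminated, lay them silicone side down on clean glass and tape the margins. Avoid bubbles and wrinkles, which shift the focus and let tracks lift.

To limit burrs and scorching, use many fast, light passes. Reasonable ultrafast trial settings are 1 to 3 J/cm², 50 to 100 kHz and 300 to 500 mm/s, with gentle argon flow and extraction. Alternate between distant cuts so heat can dissipate, and stop just after breakthrough. Send two or three spares of the same stack so the operator can establish the pass count, and expect slight marking of the silicone.

In the drawing, round the corners, state that dimensions are finished sizes, and have the narrow gaps fully ablated, since peeling out slivers can drag tracks with them. Keep the parts on their carrier while you rinse with isopropanol and water, inspect the edges, and test continuity and isolation between neighbours. Redeposited platinum can bridge a gap that looks clean.

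If the backing still scorches, cut the foil separately with temporary tie bars, transfer it onto silicone, and sever the ties afterwards.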